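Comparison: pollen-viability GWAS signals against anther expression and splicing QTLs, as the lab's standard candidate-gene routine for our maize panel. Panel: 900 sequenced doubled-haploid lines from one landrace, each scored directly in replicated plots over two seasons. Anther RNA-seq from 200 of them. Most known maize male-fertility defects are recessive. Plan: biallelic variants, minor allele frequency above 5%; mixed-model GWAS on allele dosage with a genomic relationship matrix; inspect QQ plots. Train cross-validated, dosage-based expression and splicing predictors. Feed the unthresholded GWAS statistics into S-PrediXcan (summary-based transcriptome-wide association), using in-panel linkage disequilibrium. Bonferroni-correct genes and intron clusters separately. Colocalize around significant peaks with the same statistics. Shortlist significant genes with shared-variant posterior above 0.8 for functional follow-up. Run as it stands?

The routine requires that allele dosage capture the genetic effects, that the predictors and linkage disequilibrium apply to the GWAS population, and that the shortlist claim no more than the statistics support.

Dosage coding looks weakest, since fertility defects are mostly recessive and every stage is additive. However, doubled haploids are homozygous. Each biallelic variant has only dosages 0 and 2, so additive and recessive codings give the same test. This also holds for expression and splicing. Fully sterile alleles may have been lost during line production, and rare alleles are filtered out, but both losses limit what can be discovered without invalidating what is found.

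Next, S-PrediXcan needs compatible weights, association statistics and variant correlations. All three come from one panel, and unthresholded statistics preserve the weak signals that the predictors combine. Each line is scored directly, so its phenotype corresponds to its own genotype. Relatedness within the landrace is addressed by the relationship matrix, with QQ plots to reveal gross miscalibration. That matrix can absorb some of a tested locus's signal, but the expected cost is power.

The 200 RNA-seq lines will miss weak regulatory effects, although cross-validation identifies which predictors are usable. Their inclusion among the 900 could let expression and viability share some noise, but the weights are trained without the viability scores, and 700 lines contribute no expression data. Separate Bonferroni corrections control error within each of the two test families.

Finally, linkage can make a bystander gene significant. Colocalization reduces that risk, although tightly linked variants may remain indistinguishable, and even a shared variant does not prove that the transcript affects viability. This would undermine a claim of causation, but the output is a candidate list for functional testing, which is the step that settles causation.

None of these risks calls for a different analysis. The routine should be run as it stands.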